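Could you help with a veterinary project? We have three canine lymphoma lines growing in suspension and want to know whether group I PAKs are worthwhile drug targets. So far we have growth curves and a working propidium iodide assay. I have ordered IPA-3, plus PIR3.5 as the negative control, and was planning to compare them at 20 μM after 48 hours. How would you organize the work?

Begin by finding out whether each line tolerates your negative control. In human HL-60 cells, PIR3.5 can be much more lethal than IPA-3. That knowledge is limited and may not carry over to dogs, so check directly.

1. Give every line vehicle and each compound at 5, 10 and 20 μM for 48 hours, at one fixed density.

2. Keep the comparison wherever PIR3.5 resembles vehicle. Wherever it kills substantially, report that separately. Subtracting it could erase a real PAK effect, and its toxicity leaves IPA-3's mechanism open.

3. Measure exposure, since a seemingly resistant line may just accumulate less. IPA-3 fluoresces in cells, so run unstained samples at one hour with 405 nm excitation and 450 nm emission. Divide the mean signal above untreated cells by the cube of cell diameter.

4. At two hours, blot for the canine equivalents of phospho-PAK2 Ser141 and phospho-cofilin Ser3, plus totals, after checking antibody reactivity.

5. Credit PAK only if an unrelated inhibitor or depletion reduces its activity similarly and reproduces the killing.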